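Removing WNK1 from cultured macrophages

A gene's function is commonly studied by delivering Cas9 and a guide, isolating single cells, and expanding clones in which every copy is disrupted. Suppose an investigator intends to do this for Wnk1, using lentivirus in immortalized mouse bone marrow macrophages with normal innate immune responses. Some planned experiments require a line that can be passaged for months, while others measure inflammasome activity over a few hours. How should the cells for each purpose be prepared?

The two purposes need different starting cells. With the NLRP3 inflammasome intact, weeks of editing and cloning yield only wild-type and heterozygous clones. This barrier depends on NLRP3, ASC and caspase-1. The missing nulls probably die by pyroptosis, though they may simply fail to expand.

A stable line is made in four steps.

1. Choose a parent lacking NLRP3, ASC or caspase-1. This is the step that determines success, and it sacrifices NLRP3 inflammasome function. A RIPK1-deficient parent will not serve.
2. Introduce Cas9 and the guides. One option is to deliver Wnk1 exon 1 guides in lentiCRISPRv2GFP and sort the GFP-positive cells.
3. Isolate and screen 18–36 clones, expecting roughly a fifth to be null.
4. Verify candidates by sequencing and immunoblotting. For WNK1, run a 4–20% gradient gel and transfer at 20 V for 16 hours at 4 °C.

Inflammasome experiments instead use Cre-mediated deletion without cloning, which requires floxed Wnk1 mice or their cells. One route is to expose floxed CreERT2 macrophages to tamoxifen for 48 hours. Differentiated primary cells can be treated with 0.02 mg/mL 4-hydroxytamoxifen. In immortalized cells, check depletion on a blot and adjust the dose as necessary. The other route is ordinary culture of primary bone marrow macrophages from homozygous floxed LysM-Cre mice, which provides nulls with a responsive inflammasome. Neither route has been established for long-term growth.

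Another cell type or delivery method may behave differently. For a similar macrophage line, use a suitable deficient parent if one exists. Otherwise, sequence separate Wnk1-edited and neutral-locus pools around days 3, 10 and 21. Poor editing in both calls for better delivery, while abundant, lasting Wnk1 frameshifts with depleted protein permit normal cloning. If only Wnk1 frameshifts are scarce or falling, try making a matched deficient parent, and turn to acute deletion if that fails.

For the project described here, derive the permanent line from an inflammasome-deficient parent, and run the inflammasome assays promptly on Cre-deleted cells.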